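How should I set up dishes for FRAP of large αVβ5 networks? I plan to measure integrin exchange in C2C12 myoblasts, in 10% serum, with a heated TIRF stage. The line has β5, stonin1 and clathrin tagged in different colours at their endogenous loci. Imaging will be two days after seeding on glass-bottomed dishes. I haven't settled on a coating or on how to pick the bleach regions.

Best answer: People will warn you about overexpression distorting exchange rates, but endogenous tagging takes care of that.

Your real difficulty is that one protein occupies several kinds of structure, and you need a particular kind to be present on a particular day. Offering a protein its ligand may recruit it to a different kind, and labelling a familiar component may reveal only part of the one you want.

Both apply here. After two days on vitronectin, the natural choice, expect β5 in focal adhesions, with large networks still about a week away. You could end up reporting focal adhesion kinetics as network kinetics. Aiming by clathrin would restrict you to plaques, since roughly four-fifths of network area lacks it, although that estimate is thinly supported.

Coat with fibrillar collagen I. It yields networks within one to three days, which is an unexplained observation with no quantified comparison behind it, so check a spare dish of each coating beforehand. Neutralize eight parts of ice-cold collagen (3–4 mg/mL) with one part 10× DMEM and one part 10× reconstitution buffer, to pH 7.4. Spread it as thinly as you can, because TIRF reaches only 100–200 nm, then give it 30 minutes at 37 °C in 5% CO₂. Bleach within interconnected areas positive for β5 and stonin1, and analyse recovery in their clathrin-free stretches apart from recovery in plaques.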